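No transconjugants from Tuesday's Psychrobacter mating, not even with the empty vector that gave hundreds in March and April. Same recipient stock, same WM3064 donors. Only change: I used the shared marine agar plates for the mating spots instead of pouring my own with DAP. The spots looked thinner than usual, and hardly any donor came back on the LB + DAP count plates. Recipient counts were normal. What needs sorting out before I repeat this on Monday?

The missing DAP is almost certainly the cause. WM3064 cannot make diaminopimelate, so on ordinary marine agar the donors lyse as they try to grow. That explains the thin spots, poor donor recovery, normal recipient counts and failure of the empty vector. There is no reason to suspect your recipient or constructs.

Before Monday, pour your own mating plates with the March recipe, adding DAP to 0.3 mM (about 57 µg/mL) once the agar has cooled to around 50 °C. Leave antibiotics out of these. If you have to use the shared plates, spread about 75 µL of 100 mM DAP on each 25 mL plate and let it soak in for several hours. Keep the selection plates free of DAP, since that is how you remove the donor.

For a quick check, streak the donor on a new mating plate, a shared plate and LB + DAP, and incubate overnight. Growth on both DAP plates and none on the shared one confirms the diagnosis and validates the new batch. If it grows only on LB + DAP, check the new plates' recipe and supplementation, and if it grows on neither, make fresh DAP and return to the frozen stock.

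Start the recipient early enough to be ready, and grow fresh donors on Sunday night with DAP and the plasmid's antibiotic. On Monday, wash out the antibiotic, resuspend in medium with DAP, and use your usual ratio, time and temperature. Include the empty vector and repeat the donor counts. You should be back to hundreds of transconjugants.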